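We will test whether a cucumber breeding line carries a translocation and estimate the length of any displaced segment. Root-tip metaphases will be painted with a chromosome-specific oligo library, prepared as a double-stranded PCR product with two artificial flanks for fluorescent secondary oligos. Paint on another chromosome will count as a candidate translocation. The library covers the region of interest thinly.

Segment calls depend on seeing thinly covered regions, so detection will use four secondaries, each labelled at both ends: the two flank sequences and their reverse complements. On cucumber mitotic chromosomes, these paint double-stranded probe targets more brightly and in more detail than one secondary per flank, despite some annealing between complements. Using only two would risk underestimating the segment. Single-strand preparation will be omitted, since it gives comparable painting with two secondaries. All calls and lengths will come from slides on which the double-stranded probe and all four secondaries were denatured and hybridized together.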